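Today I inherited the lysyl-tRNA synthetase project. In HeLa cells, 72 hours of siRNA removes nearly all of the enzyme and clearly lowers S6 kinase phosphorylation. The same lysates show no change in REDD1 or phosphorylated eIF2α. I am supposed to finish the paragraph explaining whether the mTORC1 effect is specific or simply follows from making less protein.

I can't write it yet. Neither marker measures a rate, and after prolonged depletion both can miss the loss of most synthesis. I'll measure acid-precipitable [³⁵S]methionine/cysteine incorporation per cell at 72 hours, subtract a cycloheximide-blocked background from all samples, and divide knockdown by non-targeting control.

If incorporation falls, I'll match that deficit with cycloheximide for the entire 72 hours, refreshed daily, and confirm with lactimidomycin. A similar fall in phosphorylated over total S6 kinase would mean reduced translation could explain it. Otherwise general inhibition is unlikely, though that wouldn't prove a signaling function.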